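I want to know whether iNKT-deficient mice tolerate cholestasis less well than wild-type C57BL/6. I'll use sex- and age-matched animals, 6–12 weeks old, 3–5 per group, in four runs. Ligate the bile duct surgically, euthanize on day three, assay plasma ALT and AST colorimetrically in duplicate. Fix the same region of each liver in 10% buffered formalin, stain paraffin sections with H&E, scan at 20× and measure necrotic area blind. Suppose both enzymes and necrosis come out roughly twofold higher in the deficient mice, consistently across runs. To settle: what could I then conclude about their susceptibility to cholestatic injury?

Three days after ligation, retained bile produces substantial hepatocyte necrosis, so the timing suits a comparison of acute injury. Plasma enzymes and necrotic area measure that damage in different ways, and their agreement argues against altered enzyme clearance or patchy sampling.

Laparotomy, anaesthesia and handling can themselves raise transaminases. To explain this result, however, they would have to cause extra damage in the deficient mice comparable to the entire injury in ligated controls. Surgery alone usually produces a small enzyme rise that has largely resolved by day three, with little or no necrosis, whereas ligation raises enzymes many times over. Both groups also undergo the same operation. Sham animals would document this background but are unlikely to change the reading.

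A separate question is whether the missing cells cause the difference. CD1d deletion also removes type II NKT cells, and some Jα18 knockouts have a narrowed T-cell repertoire. This bears on mechanism without altering the comparison between strains.

The supported conclusion is that these iNKT-deficient mice are more susceptible to acute obstructive cholestatic injury, with roughly twofold higher injury measures at day three. That is consistent with a protective role for iNKT cells, which restoring the cells would test directly.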